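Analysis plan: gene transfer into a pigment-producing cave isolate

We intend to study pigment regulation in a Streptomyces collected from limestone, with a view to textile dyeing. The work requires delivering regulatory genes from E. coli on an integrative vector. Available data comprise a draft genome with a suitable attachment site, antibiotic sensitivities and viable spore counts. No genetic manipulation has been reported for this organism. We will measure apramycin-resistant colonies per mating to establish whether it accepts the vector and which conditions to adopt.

**Primary comparison.** Mating medium will be evaluated before anything else is optimized. The customary soy flour mannitol agar (SFM) can yield nothing from a recipient that conjugates readily on casein starch agar, so zeros on SFM alone would not show that transfer is impossible. The cause is unknown and the generality uncertain, which is why both enter the first experiment.

**Preparation.** Casein starch agar will contain, per liter, 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar, at pH 7. We will score seven-day sporulation on this, SFM and ISP4 at 30, 35 and 40 °C and harvest from the best condition. ISP4 joins the mating media if it gives better sporulation. All mating plates receive 10 mM MgCl₂.

**Matings.** Every medium will be tested with nonmethylating ET12567/pUZ8002 and methylating S17-1, which can improve recovery by an order of magnitude or more in permissive recipients. Spores will receive ten minutes at 50 °C and two hours in broth at 37 °C. Doses of 10⁷ and 10⁸ will each be mixed with 10⁷–10⁸ washed donors. Following 14–20 hours at 30 °C, plates will be overlaid with nalidixic acid and apramycin, each at 50 µg/mL of plate volume if the sensitivities permit.

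**Scoring.** Final counts will be taken no earlier than day ten. Creamy, shiny or sporeless colonies remain candidates, because added salts can reversibly cause that appearance. They will be restreaked selectively without supplemental magnesium or calcium. Confirmation requires both junction amplicons and absence of the empty site. Plasmid-free donor controls must be negative on every medium.

**Decision.** We will report counts and frequency, defined as exconjugants divided by recipient colony-forming units. Counts will govern the choice, since fewer spores can raise frequency while supplying fewer clones. If spores perform poorly, we will try unheated, homogenized young mycelium with 60 mM CaCl₂.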